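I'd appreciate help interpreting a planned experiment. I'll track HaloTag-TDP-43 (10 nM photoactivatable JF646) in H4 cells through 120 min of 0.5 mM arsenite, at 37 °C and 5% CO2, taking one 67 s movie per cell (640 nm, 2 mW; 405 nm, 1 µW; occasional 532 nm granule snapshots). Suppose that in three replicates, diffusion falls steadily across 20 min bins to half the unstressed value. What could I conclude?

The first thing I'd weigh is whether imaging itself could slow TDP-43, since time in arsenite is also time on the microscope. To produce your trend, light damage would have to accumulate across the dish. But each cell gets only one 67 s movie, so a cell recorded at 110 minutes has had essentially the same dose as one recorded at 10 minutes, provided you move to fresh fields. The main illumination is modest red light, the 405 nm power is tiny, and the green snapshots are brief. Any effect within a movie should be similar in every bin, including the unstressed measurement.

Two hours on the stage is also unlikely to matter much at 37 °C and 5% CO2. Drift or evaporation would have to be severe to halve a protein's mobility, whereas 0.5 mM arsenite is a strong stress that reliably induces granules within this period. An untreated dish followed for the same time would document the baseline, and I'd expect it to be nearly flat.

The other consideration is what the average represents. Halving it could mean that all molecules slow down, or that a growing fraction becomes bound or confined, including in stress granules. That affects the mechanism you propose, but the loss of mobility is real either way. Your snapshots and displacement distributions will let you separate granule, remaining cytoplasmic and nuclear tracks, and estimate their slow and fast fractions.

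You could reasonably conclude that arsenite stress progressively reduces the mobility of HaloTag-TDP-43 in H4 cells, to about half its unstressed value by two hours. If the slowing also appears in tracks outside granules, you could add that it extends beyond visible granules. Tracking alone would not tell you whether oligomerisation, aggregation, altered RNA binding or a more crowded cell interior is responsible.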